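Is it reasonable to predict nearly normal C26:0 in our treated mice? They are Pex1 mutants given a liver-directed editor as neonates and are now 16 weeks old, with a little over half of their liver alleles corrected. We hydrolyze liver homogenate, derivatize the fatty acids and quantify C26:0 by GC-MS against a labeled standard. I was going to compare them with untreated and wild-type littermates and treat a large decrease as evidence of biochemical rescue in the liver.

Yes, that prediction and comparison are appropriate.

The time to hesitate is when the analyte is intact C26:0-lysophosphatidylcholine. That minor lipid has its own sources and turnover, and it can remain at untreated levels for months in an otherwise recovered liver. You hydrolyze the homogenate, however, so your result is total hepatic C26:0, summed over free and esterified chains. This pool responds well to restored peroxisomal oxidation. With your editing level and collection age, expect it to approach wild type.

Run all three groups together, normalize to tissue weight or protein consistently, and confirm that untreated mutants are clearly above wild type. Then calculate (untreated mean − treated mean) / (untreated mean − wild-type mean) and give a confidence interval, using the mouse as the unit of replication.

A value near one supports biochemical rescue in the liver, just as you propose. A value near zero would be a real reason to check the assay and the adequacy of correction. Go ahead with the analysis you planned.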